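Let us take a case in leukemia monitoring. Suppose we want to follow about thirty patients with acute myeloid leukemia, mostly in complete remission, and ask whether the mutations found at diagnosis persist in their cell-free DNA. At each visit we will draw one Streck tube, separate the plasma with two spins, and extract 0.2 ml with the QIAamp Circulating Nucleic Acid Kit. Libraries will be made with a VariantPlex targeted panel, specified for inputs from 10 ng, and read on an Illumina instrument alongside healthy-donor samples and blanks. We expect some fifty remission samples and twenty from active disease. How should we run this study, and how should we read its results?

Before fixing the protocol, count the molecules going into it. Plasma from someone in remission is likely to hold roughly 5 to 30 ng of cell-free DNA per ml, so 0.2 ml supplies about 1 to 6 ng before extraction losses. Reaching the panel's 10 ng minimum would take more than 50 ng/ml. Active leukemia may provide that, but most remission samples won't.

At about 300 genome copies per nanogram, a 2 ng sample holds 600 copies of each locus, of which perhaps 100 to 300 reach the library. A 1% variant would then be represented by one to three molecules, and a 0.1% variant usually by none. Deeper sequencing cannot restore them. Blanks and donors would look clean and active disease would be positive, so poor remission sensitivity could easily pass for mutation clearance.

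The other important risk concerns the positives. DNMT3A, TET2 and ASXL1 mutations commonly persist in clonal haematopoiesis, and blood cells supply most plasma DNA. Finding them answers your question about persistence, but does not by itself demonstrate residual leukemia.

I would extract all the plasma from each tube, usually about 4 ml, which the kit accommodates and which gives twenty times the input. Keep the two spins, elute in a small volume, measure yield and fragment size, and aim for 20 to 50 ng where available. Pilot this on a few remission samples and a diluted mutation standard, and save the buffy coats for comparison. Report each negative with a detection limit based on unique molecules at that patient's mutations, and treat negatives from under 10 ng as inadequate. Read persistent or rising leukemia-associated variants, such as NPM1, as evidence of residual disease, and list clonal haematopoiesis and germline variants separately. Even a good negative will probably only exclude variants above a few tenths of a percent.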